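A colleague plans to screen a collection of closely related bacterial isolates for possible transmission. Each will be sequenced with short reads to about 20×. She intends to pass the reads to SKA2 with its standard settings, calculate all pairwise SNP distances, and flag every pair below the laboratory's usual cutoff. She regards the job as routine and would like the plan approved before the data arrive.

The plan needs one change, which is to lower the minimum k-mer count. At 20×, the standard value of 5 strips out real split k-mers along with errors and can hide most true SNPs. Pairs already well above her cutoff would still be safely excluded, since recovered SNPs only add distance, but the pairs she flags could be false links.

A count of 3 restores recall to around 90% in simulated reads, with false SNPs rare. Her own data should determine the exact value. She should run `ska cov` on her lowest-depth isolates at her chosen k, and select a candidate from the fitted cutoff or the low point between the error and coverage peaks. She should then build several isolates at that value and at 5, comparing distances, missing sites and `ska nk` totals.

Excessive totals call for a search for errors or contamination, and totals that remain short call for deeper sequencing or mapping. If missing sites decline and totals come close to genome size, she should rebuild the collection with the lower `--min-count` and flag pairs from that build.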